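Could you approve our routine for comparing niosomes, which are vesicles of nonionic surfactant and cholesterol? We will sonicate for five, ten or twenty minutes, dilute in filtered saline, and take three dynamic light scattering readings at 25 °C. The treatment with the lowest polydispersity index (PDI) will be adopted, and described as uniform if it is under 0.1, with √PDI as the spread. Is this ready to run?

The preparation is fine, but look at what the decision rests on. Your treatment may change the kinds of object present, while your readout blends them all and cannot tell one kind from another. If a process creates something that the detector hardly sees, the score can improve while the sample becomes more mixed.

Longer sonication could break up bright clumps and also generate tiny, dim particles. PDI might then fall, and you would reward the treatment with the most debris. I can't say that this happens in niosomes. In block copolymer vesicles, though, broad mixtures can pass the 0.1 threshold, and a sample reading 0.13 can be tighter than one reading 0.08, probably through this unequal visibility. Triplicates would not expose it.

Keep light scattering as a screen, but remove the rule that a low PDI means uniform, along with the √PDI spread. Add cryo-TEM of all three treatments to look for fragments and multilayered vesicles. Follow it with small-angle X-ray scattering that reaches below the first radius minimum, and fit radius and membrane thickness separately, accounting for instrumental blurring. Multilayered vesicles will need a different model. Adopt the treatment with clean images and the lowest ratio of radius standard deviation to mean. Until then, report only z-average and PDI, and state that uniformity is unestablished.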